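When is a dead enzyme really dead? A phosphatase with a damaged metal-binding site can fail on several artificial substrates and still strip phosphate from its natural partner, possibly because contact with that partner compensates. If it rescued a deletion, you might wrongly dismiss catalysis. Inactivity under one set of conditions needn't carry over to another.

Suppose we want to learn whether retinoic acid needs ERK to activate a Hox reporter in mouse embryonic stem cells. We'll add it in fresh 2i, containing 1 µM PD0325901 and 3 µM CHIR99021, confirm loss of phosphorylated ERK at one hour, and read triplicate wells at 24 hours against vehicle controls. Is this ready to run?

Our early blot resembles the artificial substrate, since it certifies inactivity under conditions other than those that count. If signalling resumes later, the reporter could light up with ERK's help while we announce that it needs none.

Here the gap is one of timing. In 2i, CHIR can bring phosphorylated ERK back from about hour eight, leaving two thirds of our assay exposed. The evidence across laboratories is mixed, and we don't know whether this reporter would care.

So revise the plan. Test with 1 µM PD alone in serum/LIF, beside uninhibited and two-drug cultures, each with its vehicle control. Extend the blots to 4, 8, 12, 16 and 24 hours, and claim independence only if activation survives suppression verified throughout.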